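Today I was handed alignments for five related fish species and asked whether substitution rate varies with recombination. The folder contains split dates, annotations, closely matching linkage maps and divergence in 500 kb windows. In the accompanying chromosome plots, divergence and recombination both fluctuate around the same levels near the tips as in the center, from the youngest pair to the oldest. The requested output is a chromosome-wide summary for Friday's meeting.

Is there any reason not to use every window? There would be if the ends recombined heavily and pulled away in divergence as splits deepened. Such ends can make the total covariance positive while hiding a negative interior one, and I would then analyze the middle half separately. Evidence on how often that happens is mixed, which makes each chromosome's profile worth checking.

These plots settle it. The tips match the center in both variables, even at the deepest split. Cutting them off would only cost me data, so I will keep whole chromosomes.

For each pair I will calculate the covariance between divergence and recombination, then fit it against split time. The slope divided by two estimates how substitution rate covaries with recombination, while ancestral diversity mainly contributes an offset. My intervals will come from drawing the same blocks for every pair, because the pairs share history.

I will also see whether GC content or exon density accounts for any trend, and then send the summary as requested.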